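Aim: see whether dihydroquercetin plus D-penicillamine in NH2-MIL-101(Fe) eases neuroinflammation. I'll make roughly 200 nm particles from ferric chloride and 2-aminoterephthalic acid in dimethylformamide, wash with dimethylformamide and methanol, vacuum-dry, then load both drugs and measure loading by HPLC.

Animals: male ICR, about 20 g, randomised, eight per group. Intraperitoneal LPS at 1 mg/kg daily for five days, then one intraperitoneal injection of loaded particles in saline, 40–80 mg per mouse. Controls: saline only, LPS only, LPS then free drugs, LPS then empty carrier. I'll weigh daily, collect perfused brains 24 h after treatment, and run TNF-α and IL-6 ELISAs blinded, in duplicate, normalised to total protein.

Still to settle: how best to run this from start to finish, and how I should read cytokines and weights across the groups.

A dose of 40–80 mg in a 20 g mouse is 2–4 g/kg. The framework is roughly one fifth iron, so, allowing for drug loading, each animal receives several hundred milligrams of iron per kilogram. In a 0.2 mL injection, the particles would form a 200–400 mg/mL slurry.

Much of that would aggregate in the peritoneum or pass through macrophages to the liver and spleen, with little reaching the brain. Phosphate and physiological pH break down the framework, releasing linker and iron. Much of the iron would precipitate or be stored, but transferrin can bind only a few micrograms at a time, against roughly 6–15 mg injected. Release of even a few percent could cause oxidative injury in an LPS-treated animal, and penicillamine cannot be relied on to neutralise it. Dimethylformamide left in the pores would add to the burden, although thorough solvent exchange should make that secondary.

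Peritonitis, weight loss and possibly deaths are therefore likely. Brain cytokines would reflect that injury and which animals survived. The empty-carrier group would reveal toxicity, but could not simply be subtracted, since the drugs might appear beneficial merely by reducing damage from their own carrier.

The experiment should not proceed at this dose. First check whether 40–80 mg/kg, or 0.8–1.6 mg per mouse, was intended. Confirm solvent removal, loading and dispersion, then pilot tolerability at and below that range, including in LPS-treated mice, with humane endpoints. Match free-drug and carrier doses to the measured loading, and give both untreated control groups a final saline injection. At a tolerated dose, benefit means lower TNF-α and IL-6 than with LPS alone or empty carrier, provided LPS alone remains above saline at collection. An advantage of the formulation also requires beating free drugs. Weights before treatment confirm the LPS response, while the final 24-hour change mainly indicates tolerability.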